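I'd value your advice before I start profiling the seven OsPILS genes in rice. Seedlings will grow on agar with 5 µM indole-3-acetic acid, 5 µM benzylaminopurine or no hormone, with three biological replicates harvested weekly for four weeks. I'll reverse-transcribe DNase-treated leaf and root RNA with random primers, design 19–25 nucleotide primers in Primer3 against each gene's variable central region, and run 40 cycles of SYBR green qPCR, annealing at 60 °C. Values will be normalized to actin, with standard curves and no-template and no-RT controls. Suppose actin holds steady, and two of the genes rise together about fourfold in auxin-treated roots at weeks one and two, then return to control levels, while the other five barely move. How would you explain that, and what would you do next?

Two family members moving together makes me wonder whether both primer pairs are reading one transcript, since SYBR green reports any product. But that would need both primers of a pair to bind the wrong gene efficiently, and you're targeting the variable regions and annealing at 60 °C. That makes it unlikely, and the five flat genes argue against family-wide amplification. The usual primer alignment and melt curves are enough here.

I'd read this as real, temporary auxin induction of two genes. PILS proteins are carriers in the endoplasmic reticulum that limit the auxin available for nuclear signalling, so increased expression fits negative feedback. The return to baseline could reflect the roots adapting, or the IAA running down, since it degrades in illuminated agar over days to weeks.

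Next I'd sample roots at about 1, 3, 6 and 24 hours alongside a known auxin-responsive gene such as OsIAA9. Then I'd give fresh IAA at week three. Renewed induction would favour hormone depletion, while a weak response would favour adaptation or age. Single and double knockouts would then test their role in root growth.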